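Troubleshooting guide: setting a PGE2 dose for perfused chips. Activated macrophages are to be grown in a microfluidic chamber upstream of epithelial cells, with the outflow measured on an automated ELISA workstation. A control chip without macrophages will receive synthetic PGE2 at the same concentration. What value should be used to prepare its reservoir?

An unvalidated ELISA could set the dose too high. One kit reads notably above liquid chromatography–tandem mass spectrometry (LC-MS/MS) in mouse marrow macrophages given Pam3CSK4 for 24 hours. Laboratories differ, so test your chips.

Run three or four outflow samples by both methods. As their relative accuracy is untested, include outflow from activated, indomethacin-treated cells with and without a verified PGE2 spike near sample level. Recalibrate and repeat if either misreads it. Use the workstation's value if spikes are correct and samples agree. Otherwise, dose from spike-checked isotope-dilution LC-MS/MS.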